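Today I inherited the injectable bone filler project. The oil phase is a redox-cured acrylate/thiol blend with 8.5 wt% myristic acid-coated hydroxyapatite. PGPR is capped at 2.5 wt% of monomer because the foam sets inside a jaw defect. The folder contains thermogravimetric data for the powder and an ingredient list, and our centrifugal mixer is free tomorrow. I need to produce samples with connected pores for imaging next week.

I should hold back the PGPR, thinned with an equal mass of the recipe's thiol, until two of my three water portions are incorporated. The third follows it.

Putting everything in together is tempting, but it could cost me the emulsion, probably by altering how the particles wet. Saving this small dose until the end risks sealed pores. I will emulsify by shaking, since the centrifugal mixer may only manage to disperse the powder.

Other labs have had uneven results, so I will also make early and final additions at the same dose and compare fracture surfaces.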